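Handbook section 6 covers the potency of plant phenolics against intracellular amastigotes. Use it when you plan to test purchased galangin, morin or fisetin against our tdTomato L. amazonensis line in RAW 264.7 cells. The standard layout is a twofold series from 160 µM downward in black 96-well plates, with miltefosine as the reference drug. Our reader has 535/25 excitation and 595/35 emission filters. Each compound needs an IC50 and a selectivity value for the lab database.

Take these IC50s from stained slides. In this system, galangin and fisetin raise the reader's background from about 30 µM, and morin from about 75 µM. The dose response vanishes despite the red reporter, and an active compound can look inactive.

1. Infect macrophages on chamber slides and treat with the full series for 48 hours. Include untreated infected cultures, because they define zero inhibition.
2. Stain with Diff-Quik and count amastigotes in 200–500 macrophages per culture. This measures the burden independently of fluorescence.
3. Multiply the percentage of macrophages infected by the amastigotes per infected macrophage. This infection index captures both fewer infected cells and lighter infections.
4. Calculate inhibition as 100 × (1 − treated index/control index) and fit by nonlinear regression. Enter "above 160 µM" if inhibition never reaches half, since the data support nothing more exact.
5. Measure macrophage toxicity over the same exposure and enter CC50/IC50. This matters because galangin is toxic near its IC50, and fisetin is toxic at doses that fail to halve the infection.
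6. On the fluorescence plate, include uninfected macrophages with each dose and with vehicle, handled exactly like the infected wells. Their difference reveals the added background.
7. Discard readings wherever that background is appreciable relative to the parasite signal. Do not rely on washes or blank subtraction to recover them. On the little evidence available, neither removes it.
8. Compare the plate with the slides. If counts decline while fluorescence holds steady or climbs, accept the counts. Agreement for miltefosine does not clear any other compound.
9. If the remaining fluorescence doses yield no IC50, record only percent inhibition for them, because they do not cover enough of the curve.

Enter the count-based IC50 as the compound's potency.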